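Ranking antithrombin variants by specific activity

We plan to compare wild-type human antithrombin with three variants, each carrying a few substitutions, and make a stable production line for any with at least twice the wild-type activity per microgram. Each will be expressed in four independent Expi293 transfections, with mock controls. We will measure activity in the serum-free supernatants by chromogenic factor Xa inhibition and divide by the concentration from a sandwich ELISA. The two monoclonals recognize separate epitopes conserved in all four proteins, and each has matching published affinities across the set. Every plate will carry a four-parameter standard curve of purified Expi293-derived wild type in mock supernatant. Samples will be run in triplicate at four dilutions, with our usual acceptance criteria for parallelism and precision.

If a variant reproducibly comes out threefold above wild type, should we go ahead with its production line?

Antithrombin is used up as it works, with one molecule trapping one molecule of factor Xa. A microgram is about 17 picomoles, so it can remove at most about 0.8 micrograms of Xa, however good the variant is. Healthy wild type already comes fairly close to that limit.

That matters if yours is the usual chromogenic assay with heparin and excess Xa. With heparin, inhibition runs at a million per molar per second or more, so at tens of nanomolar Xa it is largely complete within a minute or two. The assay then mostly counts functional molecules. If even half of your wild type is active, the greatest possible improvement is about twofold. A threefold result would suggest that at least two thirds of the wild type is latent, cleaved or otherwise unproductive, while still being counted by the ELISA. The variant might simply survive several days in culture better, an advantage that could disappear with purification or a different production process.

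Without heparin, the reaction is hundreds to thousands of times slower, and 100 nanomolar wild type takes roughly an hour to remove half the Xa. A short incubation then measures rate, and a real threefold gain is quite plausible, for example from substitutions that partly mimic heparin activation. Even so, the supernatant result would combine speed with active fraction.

Either way, you are dividing by an ELISA reading, so does a microgram of variant give the same signal as a microgram of wild type? The published affinities describe each antibody binding alone. In a sandwich, the detector must bind protein already held by the capture antibody. Antithrombin changes shape readily, and a few substitutions could alter how the captured molecule presents even a conserved epitope. A variant giving a third of the normal signal would look three times as active. It would also pass your parallelism and precision criteria in all four transfections, because a constant loss of response looks exactly like a lower concentration. That may not be happening, but a wild-type standard cannot tell you.

I would hold the line and purify a little of the variant and wild type side by side on heparin resin, which also separates out latent and cleaved protein. Quantify each by absorbance at 280 nm, then read each supernatant against its own standard. Make the line if the corrected advantage is at least twofold and holds in the purified proteins.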